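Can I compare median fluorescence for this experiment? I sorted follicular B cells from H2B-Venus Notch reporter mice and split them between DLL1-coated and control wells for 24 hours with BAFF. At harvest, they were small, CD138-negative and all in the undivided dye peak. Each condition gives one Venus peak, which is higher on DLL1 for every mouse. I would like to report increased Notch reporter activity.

Yes, use the medians. Venus becomes misleading when B cells move toward a plasma cell fate, since more differentiated cells are more often dim even at matched division number. It also misleads in marginal zone cells, about half of which start dim despite high Hes1.

Your cells are resting follicular cells, which retain the reporter, and they have neither divided nor differentiated. Subtract the background of reporter-negative cells, then compare DLL1 and control medians, paired by mouse. You can read the shift as greater reporter activity accumulated during the incubation.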